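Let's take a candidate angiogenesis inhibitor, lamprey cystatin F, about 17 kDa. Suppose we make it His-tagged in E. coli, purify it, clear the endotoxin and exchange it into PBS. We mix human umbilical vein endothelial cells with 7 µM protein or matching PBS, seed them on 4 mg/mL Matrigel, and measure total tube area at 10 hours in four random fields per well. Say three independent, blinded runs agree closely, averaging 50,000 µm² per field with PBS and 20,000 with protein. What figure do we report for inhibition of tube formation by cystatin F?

Matrigel is a basement membrane extract that sets into a gel at 37 °C. Endothelial cells seeded on it attach, elongate and join into a network of cords within hours, so total tube area measures how much network they have built. At 4 mg/mL the matrix is concentrated enough to gel, and at 10 hours we are reading it before the network normally regresses. Our protein, at 7 µM or about 0.12 mg/mL, has been cleared of endotoxin and is in the same buffer as the control. Both groups share the matrix and timing, so we can compare their areas directly.

We express inhibition as the area lost relative to the control: (50,000 − 20,000) ÷ 50,000 × 100 = 60%. The treated cells retain 40% of the control area.

We therefore report that 7 µM lamprey cystatin F inhibited tube formation by 60% at 10 hours, measured as total tube area relative to PBS. Alongside it we give the standard deviation across the three independent runs, with n = 3.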